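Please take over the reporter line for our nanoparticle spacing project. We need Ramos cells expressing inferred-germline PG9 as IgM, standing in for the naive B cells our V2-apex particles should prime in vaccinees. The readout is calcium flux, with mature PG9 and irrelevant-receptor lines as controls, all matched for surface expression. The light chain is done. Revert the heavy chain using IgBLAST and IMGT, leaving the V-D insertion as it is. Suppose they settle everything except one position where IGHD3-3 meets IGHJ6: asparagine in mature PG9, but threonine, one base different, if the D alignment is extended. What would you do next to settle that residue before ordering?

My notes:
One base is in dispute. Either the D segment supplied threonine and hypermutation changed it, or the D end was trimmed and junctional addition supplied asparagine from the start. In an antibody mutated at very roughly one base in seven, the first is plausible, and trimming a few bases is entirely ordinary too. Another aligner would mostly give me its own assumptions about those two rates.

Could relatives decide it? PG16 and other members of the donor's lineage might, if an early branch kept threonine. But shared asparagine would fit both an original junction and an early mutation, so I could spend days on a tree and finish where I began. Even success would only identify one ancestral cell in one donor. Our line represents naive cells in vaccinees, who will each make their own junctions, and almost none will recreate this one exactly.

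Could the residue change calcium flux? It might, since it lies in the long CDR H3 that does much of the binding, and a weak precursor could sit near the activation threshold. An unrepresentative residue therefore risks making particles look adequate when they would miss the cells we want. What do vaccinees usually have there? Trimming, added bases and the start of IGHJ6 all compete to fill that position, so the usual residue need not be asparagine or threonine. I cannot read it from PG9, but I can count it in existing sequence data.

Before ordering, I'll search deep heavy-chain repertoires from several unexposed donors for long CDR H3s with the same D motif, spacing and J end, leaving this position as a wildcard. I'll tally all twenty residues, counting each clonotype once per donor, and check that the leader recurs across people. The commonest goes into the construct, even if it is a third residue that weakens binding.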